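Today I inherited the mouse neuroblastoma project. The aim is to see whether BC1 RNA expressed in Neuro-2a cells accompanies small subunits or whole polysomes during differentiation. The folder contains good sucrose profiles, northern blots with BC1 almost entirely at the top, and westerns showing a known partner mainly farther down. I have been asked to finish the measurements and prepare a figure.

I could plot these as they stand, but why are the RNA and its partner apart? A weak complex might have separated in the tube while the ribosomes stayed intact. I need to secure it before lysis, and a few tenths of a percent of formaldehyde may be far too little.

Dose is therefore my main decision. I expect to need about 2%, but that figure has little testing behind it, so I'll compare 0, 0.5, 1, 2 and 3%.

Each condition gets two 15 cm dishes at 80% confluence. I'll add 100 µg/mL cycloheximide for 5 minutes and maintain it thereafter. Next comes rocking with methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature, glycine to 100 mM, and prompt collection and washing in cold PBS.

Pellets go into 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors, followed by 0.5% each of Triton X-100 and deoxycholate. I'll sonicate on ice for five 10-second rounds at roughly 30%. Sonicating polysomes feels wrong, but fixed ones survive, and the cells need it. After a cold 10-minute clearing spin and a 0.45 µm filter, I'll load 10–50% gradients.

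To 400 µL of each fraction I'll add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. These shake for an hour at 42°C and another at 55°C before RNA purification. Western aliquots get 15 minutes at 95°C.

My score is BC1 at 40S and heavier over all BC1. I'll pick the plateau, or the strongest dose that still lyses efficiently. Wider peaks are acceptable, since rRNAs will identify them.

Finally, I want the partner following BC1, eIF3 concentrated at 40S and an unrelated small RNA staying light. I'll also blot unfixed aptamer-tagged and aptamer-only pulldowns for ribosomal proteins. The figure will claim only comigration.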